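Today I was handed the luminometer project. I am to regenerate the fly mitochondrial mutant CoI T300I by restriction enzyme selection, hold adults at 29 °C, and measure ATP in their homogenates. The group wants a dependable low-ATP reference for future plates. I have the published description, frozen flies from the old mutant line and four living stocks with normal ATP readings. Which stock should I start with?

My four normal readings cannot settle this. The T300I defect depends on leucine at position 109 of CoIII, a separate mitochondrial gene, and that leucine does no harm alone. Most stocks have proline, which leaves the mutant's ATP essentially normal. If I picked for convenience, I could get exactly the right CoI change and then spend weeks blaming the luciferase reagent.

The frozen flies are my best resource. I will sequence their whole mitochondrial coding region alongside all four stocks and our germline drivers. I want the closest match, and it must be homoplasmic for leucine 109. If none qualifies, I will request the original parent stock and check it on arrival.

Females from that lineage go into every cross, with males supplying the transgenes. I cannot add the leucine later through fathers.

Afterwards I will verify both sites and homoplasmy, then backcross the mutant and its unmutated donor to the same nuclear background. I will promise a low-ATP reference only once the genotype matches and a trial plate shows the deficit.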